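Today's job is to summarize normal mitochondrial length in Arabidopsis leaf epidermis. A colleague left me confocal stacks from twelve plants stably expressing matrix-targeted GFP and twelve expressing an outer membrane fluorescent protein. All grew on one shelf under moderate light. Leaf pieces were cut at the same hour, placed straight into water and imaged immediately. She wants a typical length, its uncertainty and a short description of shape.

Could the preparation have changed what I am measuring? That would be a concern with MitoTracker Red, which can make Arabidopsis mitochondria appear longer and larger, however repeatable the numbers are. These leaves went straight into water, though, and their fluorescence comes from proteins the plants express. There was no dye to introduce that bias, so I can measure the stacks in the ordinary way.

1. I will confirm the pixel size and slice spacing, then select intact epidermal cells away from the cut edge. I will exclude the underlying mesophyll so that the answer describes one cell layer. Light history is already matched.
2. I will segment with fixed settings for each marker and inspect a selection of masks. Outer membrane labeling can give hollow outlines, which I will fill. Touching neighbors need separating, and objects smeared by movement should be excluded by a consistent rule.
3. I will record each mitochondrion's length and its aspect ratio, which is the major axis divided by the minor axis.
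4. I will take the median of each measure for every plant. Plants are my replicates, because organelles within one leaf are not independent.
5. For each line, I will average the twelve medians and calculate the 95% confidence interval as mean ± 2.20 × s / √12, where s is the standard deviation of those medians.
6. I will plot the two lines side by side. A reporter can itself affect morphology, and my colleague has already supplied the differently targeted marker needed to check the description.

I will then send her the lengths, intervals and shape summary, stating the markers, cell layer and growth light. Provided the lines tell the same story, these values can stand as the normal baseline for our conditions, with no further imaging needed.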